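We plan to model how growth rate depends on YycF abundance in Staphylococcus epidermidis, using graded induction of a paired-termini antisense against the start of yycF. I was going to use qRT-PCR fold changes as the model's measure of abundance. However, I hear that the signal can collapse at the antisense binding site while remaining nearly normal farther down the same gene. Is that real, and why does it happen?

Yes, it is real. The binding-site reading can drop to around a hundredth while downstream readings scarcely respond. Perhaps the transcript is cleaved at the duplex and its tail persists. Or perhaps it stays whole, with antisense stopping translation and later impeding reverse transcription or PCR. Neither reading can simply be entered as YycF abundance, and the downstream one could suggest that nothing happened.

To follow induction, place one primer in the targeted stretch and its partner completely past it. This detects the drop without exponentially copying the antisense or plasmid. Run a downstream pair too, calculating a separate 2^(−ΔΔCt) for each against uninduced cells.

Experience differs between groups, so see what your strain does at both positions. Include a half-and-half mixture of induced and uninduced RNA, made before cDNA synthesis. It should read midway between them on a linear scale. A much lower value indicates interference that can overstate silencing.

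Use the boundary assay to monitor the construct, and fit your growth model to measured YycF protein.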